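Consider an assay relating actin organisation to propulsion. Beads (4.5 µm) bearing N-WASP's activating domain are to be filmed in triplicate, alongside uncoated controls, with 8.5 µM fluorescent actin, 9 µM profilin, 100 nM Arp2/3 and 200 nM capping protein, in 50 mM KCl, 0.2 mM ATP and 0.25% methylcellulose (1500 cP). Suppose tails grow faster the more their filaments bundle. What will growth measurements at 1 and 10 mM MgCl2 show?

Let's start with what we measure: the lengthening of a fluorescent tail as actin assembles at the bead. Magnesium screens the negative charge on filaments and encourages side-by-side association. ATP binds about 0.2 mM of it, leaving roughly 0.8 versus 9.8 mM free, so we have a substantial contrast.

Could methylcellulose supply the bundling instead? It does push filaments together by depletion, but it is identical in both conditions. To hide the difference, it would have to bundle them almost fully at 1 mM magnesium. At 0.25%, with 200 nM capping protein keeping filaments short and Arp2/3 branching them, that is unlikely, because depletion attraction grows with the length of overlap. More probably it helps magnesium bundle them, shifting the threshold while preserving the direction.

What would we see if bundling had no effect on propulsion? Magnesium could still alter assembly kinetics, but actin should be mostly magnesium-loaded at either concentration, and 50 mM KCl already supports polymerisation. We would expect broadly similar speeds despite different tail textures. Uncoated beads should make no tails, which checks for drift and passively collected actin.

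Given our supposition, we should see faster growth and more bundled tails at 10 mM MgCl2, and slower growth with fewer bundles at 1 mM. The information given does not fix the size of the difference. Restoring speed at 1 mM with a separate bundler such as fascin would strengthen the causal link.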